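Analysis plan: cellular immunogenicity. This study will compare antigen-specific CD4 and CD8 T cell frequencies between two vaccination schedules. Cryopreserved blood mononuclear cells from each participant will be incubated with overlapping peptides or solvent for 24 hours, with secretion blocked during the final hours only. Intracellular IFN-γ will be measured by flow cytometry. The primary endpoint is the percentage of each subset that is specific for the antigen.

The 24-hour incubation determines how this endpoint must be gated. Over that interval, IFN-γ released by specific T cells recruits mucosal-associated invariant T (MAIT), γδ and NK cells into the response, and they can outnumber the genuine producers. Solvent wells never start this process and cannot correct for it. We will not treat CD69 as proof of specificity, since bystanders acquire it too.

Every well will be analysed in this order:

1. We will retain live, single CD3+ lymphocytes, thereby omitting NK cells.
2. We will exclude TCRγδ+ cells and Vα7.2+CD161-high MAIT cells.
3. We will define CD4 and CD8 populations from what remains.
4. We will divide IFN-γ+ counts by these conventional parent counts and subtract the corresponding solvent frequency.

We will also tabulate each participant's values without exclusions, expecting the largest difference in CD8 because most MAIT cells express it. MAIT frequencies will be compared between paired wells to detect escape through marker downregulation. Because evidence for the effect comes from spike peptides, we will check its size in our system by piloting eight against 24 hours.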